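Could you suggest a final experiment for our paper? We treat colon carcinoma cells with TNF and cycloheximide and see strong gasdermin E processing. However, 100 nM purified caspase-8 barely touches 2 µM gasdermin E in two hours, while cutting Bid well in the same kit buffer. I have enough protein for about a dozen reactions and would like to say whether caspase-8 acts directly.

Most people would add enzyme and wait longer, but that leaves the buffer untested, and dying cells can acidify. Spend your protein on pH 7.4, 7.0 and 6.5, each with and without caspase-8, keeping your present amounts. Expect distinctly more cleavage at 6.5, although the evidence is slim enough that you should verify it. Include D270A there, because caspase-8 should use caspase-3's site, Asp270. Then measure pH inside your treated cells and silence each caspase separately. If they acidify, caspase-8 may be cutting gasdermin E without needing caspase-3.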